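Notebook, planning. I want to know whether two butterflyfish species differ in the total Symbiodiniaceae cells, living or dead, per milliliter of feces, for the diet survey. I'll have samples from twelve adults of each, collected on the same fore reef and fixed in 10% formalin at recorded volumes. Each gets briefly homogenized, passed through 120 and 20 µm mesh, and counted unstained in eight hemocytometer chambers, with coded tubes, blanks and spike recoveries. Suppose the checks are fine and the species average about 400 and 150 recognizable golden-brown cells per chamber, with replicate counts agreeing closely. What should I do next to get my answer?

Before turning 400 and 150 into a result, I should consider whether that gap could appear with equal numbers of cells in the feces. Unequal dilution could certainly produce it, since these are counts per chamber. But I will have recorded the volumes, so that comes out in the arithmetic. Cells trapped in mucus on the mesh could also lower one species' counts, though homogenizing frees them, cells around 10 µm pass the finer screen, and I am supposing good spike recoveries.

Could I be counting something else golden-brown? Diatoms are the likeliest candidates, but their shapes and frustules generally distinguish them from round symbionts with a pyrenoid. Lookalikes would have to supply most of the higher count to explain the difference, which is implausible for cells I can recognize. Coding the tubes keeps my expectations out of borderline calls.

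Digestion deserves a little longer, because one fish might destroy more of what it swallows. Still, dead symbionts generally keep their walls and enough pigment to be identified for a while, and erasing this gap would mean overlooking more than three in five cells in one species while missing none in the other. Cells digested to debris are no longer cells in the feces. That would matter if I were estimating intake, but I am measuring what comes out. Since living and dead both count, a viability stain would add nothing, even if it worked after formalin.

So what remains is the calculation. I will average the eight chambers for each fish, divide by the volume counted, and correct for dilution back to the original fecal volume. That gives twelve values per species, because close agreement between chambers says nothing about variation between animals. I will plot those values, compare their logarithms with Welch's t-test, and report the ratio of geometric means with its 95% confidence interval as recognizable cells per milliliter. I am confident this answers the survey question with no further bench work.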